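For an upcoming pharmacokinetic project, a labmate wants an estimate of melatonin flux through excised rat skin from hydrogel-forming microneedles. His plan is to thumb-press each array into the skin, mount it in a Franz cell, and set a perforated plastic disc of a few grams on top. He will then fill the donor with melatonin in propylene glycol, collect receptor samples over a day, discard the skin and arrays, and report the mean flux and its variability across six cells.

Pilot the disc against a clamped grid, and examine every array before throwing anything away. Receptor samples alone cannot distinguish poor melatonin delivery from needles that are no longer in the skin.

With PEG 400 on piglet skin, a light, loose weight can leave some hydrogel arrays out of place and unswollen. These give zeros among otherwise good replicates, lowering the mean and inflating the variability. Propylene glycol on rat skin might be more forgiving, but he also has an unsecured array under liquid and should not take its position for granted. Swapping to a solid weight would block the solution from reaching the backing.

The pilot needs several cells with each restraint, and all arrays should be pressed in by one person in the same way. The disc cells follow his existing plan. For each grid cell, he should insert the array and set a 0.5 mm steel spacer ring around it, leaving space for the hydrogel to expand. Over this goes a stiff steel grid with round or cross-shaped openings. A reasonable first version is 28 mm wide and 0.5 mm thick with about 60 mm² open, though thin rat skin may call for adjustments. He should clamp the grid between donor chamber and skin, and only then add 1 mL of formulation, using that volume in the disc cells too.

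After 24 hours he should take each cell apart gently and count the arrays whose needles are still embedded. An impression left in the skin does not qualify. Even a grid can lose the occasional array, so the same check belongs in the main experiment, with loose arrays reported as assembly failures and their zeros left out of the flux estimate.

If the disc holds every array, he should carry on with it. If it does not, he should measure the flux with the grid, provided that proves the more dependable of the two.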